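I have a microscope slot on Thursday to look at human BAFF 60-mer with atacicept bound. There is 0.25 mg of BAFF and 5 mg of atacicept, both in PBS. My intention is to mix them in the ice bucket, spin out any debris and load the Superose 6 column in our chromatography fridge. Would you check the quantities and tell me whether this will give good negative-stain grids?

You have enough protein, but the temperature needs to change. In the cold, the "debris" can be practically all of your complex, leaving just unbound atacicept to inject. Do not write it off as crosslinked, since room temperature brings it back as whole, coated particles.

Performance in PBS and on Superose 6 has not been established. I would exchange into 20 mM HEPES pH 8.2, 130 mM NaCl, and in either buffer I would first see whether an iced aliquot clears on the bench.

Combine your BAFF with about 2.6 mg atacicept in roughly 85 µl. Give it an hour on ice and a short 4°C spin, then save the pellet and check the liquid for leftover BAFF. Redissolve the pellet in room-temperature buffer. Run it outside the fridge, with buffer and collector equally warm, preferably on a 24 ml Superdex 200 Increase at 0.6 ml/min.

Leave the early fractions on the bench, verify both proteins on a gel, and stain at around 20 µg/ml with 2% uranyl formate. Expect diameters near 340 Å, against 220 Å on a BAFF-only grid.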